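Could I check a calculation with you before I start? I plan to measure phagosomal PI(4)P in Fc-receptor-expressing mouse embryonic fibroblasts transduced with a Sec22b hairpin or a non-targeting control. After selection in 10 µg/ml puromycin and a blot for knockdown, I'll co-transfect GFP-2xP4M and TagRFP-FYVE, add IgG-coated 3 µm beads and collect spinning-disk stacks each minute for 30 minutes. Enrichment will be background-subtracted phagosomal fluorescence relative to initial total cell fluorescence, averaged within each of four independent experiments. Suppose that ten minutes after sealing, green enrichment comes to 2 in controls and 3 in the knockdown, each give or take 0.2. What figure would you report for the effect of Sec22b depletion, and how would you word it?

The ratio is 3/2, or 1.5. Treating the two uncertainties as independent gives 1.5 × √[(0.2/3)² + (0.2/2)²], or about 0.18. If control and knockdown were run together, calculate the ratio within each experiment and take the interval from those four values.

One concern is that TagRFP-FYVE could disturb phagosomal lipids. It binds PI(3)P, so it does not compete directly with 2xP4M, and it is present in both groups. To create a 50% difference, it would have to alter maturation substantially and unequally. That is unlikely at modest, comparable expression, which you can confirm from the images you will already have.

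The hairpin could also silence something else. Your non-targeting control covers transduction and selection, though not sequence-specific effects. However, an unintended target would have to shift this particular lipid appreciably, whereas Sec22b has a plausible direct route through the ER–phagosome contacts where PI(4)P is exchanged. Sec22b loss is the likelier explanation. A resistant rescue construct would strengthen the attribution without altering this calculation.

I would report a 1.5-fold increase, worded as: “Ten minutes after sealing, phagosomal enrichment of the PI(4)P probe GFP-2xP4M was approximately 50% higher in Sec22b-knockdown cells than in non-targeting controls (3.0 ± 0.2 versus 2.0 ± 0.2; ratio 1.5 ± 0.2; four independent experiments).” State whether the errors are SD or SEM, and keep the percentage attached to probe enrichment, since binding need not scale exactly with lipid concentration.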